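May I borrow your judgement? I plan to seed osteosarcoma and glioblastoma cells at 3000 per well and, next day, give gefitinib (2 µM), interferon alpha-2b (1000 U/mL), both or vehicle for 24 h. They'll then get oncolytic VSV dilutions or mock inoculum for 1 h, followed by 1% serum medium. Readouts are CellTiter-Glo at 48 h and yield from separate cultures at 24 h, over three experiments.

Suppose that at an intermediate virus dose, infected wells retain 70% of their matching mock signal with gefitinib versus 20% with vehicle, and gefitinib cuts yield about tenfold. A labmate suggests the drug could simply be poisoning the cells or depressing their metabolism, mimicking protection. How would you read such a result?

I start with what CellTiter-Glo assumes. It was built for cultured mammalian cells and counts them reliably when ATP per cell is reasonably steady and the signal is linear. These lines, seeded at 3000 per well, should fit. Gefitinib might alter cell number or ATP content, but each infected well is divided by its own drug-matched mock. If the drug halved both signals, 20% would remain 20%. It would not become 70%.

Could the cells be too sick to support VSV? That would escape the normalisation, but it needs a large effect. Cell loss alone would have to approach 90% to explain a tenfold lower yield, and fewer cells would receive more virus each. A day of 2 µM gefitinib usually causes modest growth inhibition at most in such lines, and VSV does not need dividing cells. Metabolic collapse severe enough to starve the virus should be obvious in the raw mock signals, which you will already have.

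So I would read this as real protection: gefitinib pretreatment reduces productive VSV infection and the resulting killing, and general poisoning is unlikely. I would show the unnormalised mock values beside the ratios, and reconsider only if gefitinib had sharply lowered them. The result does not by itself identify EGFR or interferon signalling as the mechanism, but it does suggest that this schedule would antagonise oncolysis in the cells showing it.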